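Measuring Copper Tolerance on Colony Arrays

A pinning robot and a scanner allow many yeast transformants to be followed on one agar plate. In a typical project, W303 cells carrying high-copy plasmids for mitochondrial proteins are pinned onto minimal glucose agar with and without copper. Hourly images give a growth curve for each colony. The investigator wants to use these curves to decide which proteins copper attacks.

The strain used to build the array determines what it can detect. A colony outgrows its controls only if the added protein relieves a shortage, and a robust host may have none to relieve. More replicates and sharper images cannot recover an absent difference.

Build the array in BY4741, where the respiratory regulator Hap1 is impaired. Surplus ferredoxin improves copper tolerance in this background, but the advantage disappears in W303 or after HAP1 complementation. A sicker host is not necessarily better: loss of methionine sulfoxide reductases eliminates the advantage, and loss of SOD2 makes it a handicap.

Because this pattern rests on one protein and one metal, begin with a small plate bearing ferredoxin and empty vector in both backgrounds. Titrate copper on the agar until control colonies grow slowly but steadily. Then pin three independent arrays and compare each construct's growth rate with nearby vector controls, on treated and untreated plates.

Where W303 is obligatory, array weakened alleles and seek poor growth at barely inhibitory copper. Either design yields candidates that still require a direct damage assay.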